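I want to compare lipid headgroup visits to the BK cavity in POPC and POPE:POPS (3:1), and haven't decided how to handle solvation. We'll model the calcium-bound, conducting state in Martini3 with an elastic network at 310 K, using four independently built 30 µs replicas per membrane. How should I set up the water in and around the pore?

Brief visits make people nervous about sampling, but four long, independent replicas will let you estimate that uncertainty.

With a protein held near one structure, the question is whether it ought to be moving on to another state. Calcium-free BK usually does, drying out in atomistic simulations, yet it can remain wet in Martini3, possibly because of the network. That lowers lipid occupancy and can leave a membrane difference that disappears when water is excluded.

This error requires a pore that should be dry. Yours is the open state, whose cavity stays hydrated and carries ions, so a wet pore is the correct one. Solvate the whole system normally, cavity included, add your salt and counterions, and equilibrate. Use the same procedure for both membranes and compare the headgroup counts directly.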